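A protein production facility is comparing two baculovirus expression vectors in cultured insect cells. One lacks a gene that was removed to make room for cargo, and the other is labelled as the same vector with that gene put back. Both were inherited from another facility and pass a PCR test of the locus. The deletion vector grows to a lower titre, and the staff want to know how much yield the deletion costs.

Start with how a stock arises. Plaque picking fixes chance variants, amplification adds others, and handling occasionally substitutes another lineage. Suppose, for simplicity, that effects add on a log scale. Then:

Mutant log titre = baseline + D + S + M + noise.

Repaired log titre = baseline + S + R + noise.

Here D is the deletion's effect, S is that of shared variants, and M and R are those of variants unique to each stock. Subtraction leaves D + M − R, plus noise. Replication shrinks only the noise, and local PCR reveals nothing about M or R. Together they can conceal a dozen or more protein-altering mutations, even in reputable stocks, although typical numbers for baculoviruses are uncertain.

Isolating D therefore requires sequencing both working stocks in full. Align them to one reference, include large deletions and foreign DNA, and compare variant frequencies (supporting reads divided by total reads at each site). If only the edit differs, M and R vanish and the gap estimates D. Otherwise, remake both vectors from one clone, resequence them and repeat the titrations.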